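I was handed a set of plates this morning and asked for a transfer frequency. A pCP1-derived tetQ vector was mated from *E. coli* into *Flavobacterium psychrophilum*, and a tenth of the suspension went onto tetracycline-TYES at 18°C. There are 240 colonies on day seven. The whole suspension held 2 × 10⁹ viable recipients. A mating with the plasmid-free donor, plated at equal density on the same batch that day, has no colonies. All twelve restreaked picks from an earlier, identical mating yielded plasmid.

A hasty division of 240 by the recipient total would come out tenfold too low, because only a tenth was plated. Before correcting that, I should decide whether I believe the numerator.

Tetracycline-TYES can let hundreds of ordinary *F. psychrophilum* recipients grow up by days six to seven. When that happens, colonies appear even with a donor that has nothing to transfer, and I would move to a gentamicin marker. Here that very mating is blank, at the same density, on the same agar, after the same week. The selection is holding, and the earlier extractions agree. I have no reason to rebuild the vector or repeat the experiment.

I will use the usual calculation, taking the confirmed fraction as 1:

(colonies × fraction confirmed) / (fraction plated × total viable recipients) = (240 × 1) / (0.1 × 2 × 10⁹) = 1.2 × 10⁻⁶.

I am reporting about 1.2 × 10⁻⁶ transconjugants per recipient. Any clones we keep will get the routine restreak and miniprep before freezing.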